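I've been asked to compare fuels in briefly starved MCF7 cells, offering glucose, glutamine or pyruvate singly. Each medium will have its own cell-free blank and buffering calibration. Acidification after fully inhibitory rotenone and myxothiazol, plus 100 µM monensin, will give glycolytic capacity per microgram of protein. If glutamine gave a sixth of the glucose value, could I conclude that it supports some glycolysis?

Respiratory CO₂ is the obvious objection, but respiration will be fully blocked. What bothers me is that I'd be naming a total after one ingredient. Anything else in it, if missing from the blank, gets booked as that ingredient. In detergent extraction of plasma, a watery layer can sit beneath the extract, survive decanting and be counted as extract volume.

Here any surplus in the acid estimate becomes glycolytic ATP, and I'd award glutamine an ability it may lack.

So I couldn't conclude that. Under this protocol, sugar-free cells read about 15–18% of the glucose value despite the usual corrections, probably through overestimated acidification or an unidentified acid. I'll treat all wells identically, label the glutamine and pyruvate results "apparent capacity", and use them as the floor. The glucose result goes in both as measured and minus that floor, the latter only as a sensitivity estimate.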